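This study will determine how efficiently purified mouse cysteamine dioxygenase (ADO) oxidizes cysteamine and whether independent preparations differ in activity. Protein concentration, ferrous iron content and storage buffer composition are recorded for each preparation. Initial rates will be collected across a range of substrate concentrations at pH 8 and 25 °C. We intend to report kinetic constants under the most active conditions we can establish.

Assay every preparation at matched glycerol concentrations of 0, 40 and 55% by volume, counting carryover from enzyme stocks. Plain buffer alone would understate attainable activity, because glycerol activates ADO, apparently by favoring cysteamine binding to ferrous iron through both thiolate and amine. At 55%, we expect roughly sevenfold higher kcat/KM and two- to threefold higher kcat.

Each 1 mL reaction will contain 20 mM HEPES, 50 mM NaCl and 0, 500 or 688 µL of 80% glycerol. Mixtures will be equilibrated with air, gently aerated and started with fresh cysteamine. Sucrose, PEG-200 and bovine serum albumin are excluded because they inhibit.

After subtracting enzyme-free controls, we will fit v = kcat[E][S]/(KM + [S]) separately for each condition, with [E] counting only ferrous enzyme. Preparations will be compared only at equal glycerol content.

Evidence for this activation is limited, and oxygen uptake can occur without product formation. We will therefore select the final condition by hypotaurine production, using diluted mass spectrometry samples and a calibration for each glycerol level.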